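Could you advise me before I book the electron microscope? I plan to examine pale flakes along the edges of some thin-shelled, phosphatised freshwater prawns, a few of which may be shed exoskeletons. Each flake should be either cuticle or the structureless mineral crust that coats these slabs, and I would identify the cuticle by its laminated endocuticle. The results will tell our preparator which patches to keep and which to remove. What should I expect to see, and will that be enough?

Use lamination to recognise the cuticle, just as you propose. On existing breaks, expect well-preserved endocuticle to appear as stacked laminae running parallel to the shell surface, while your crust will look structureless.

Lamination becomes misleading when it is taken to mean that a prawn died, because moults of thin-shelled fossil prawns can retain even the fine inner laminae. Your preparator only needs to know which patches are cuticle, and shed cuticle qualifies equally. Book the session and mark the laminated patches to be kept.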